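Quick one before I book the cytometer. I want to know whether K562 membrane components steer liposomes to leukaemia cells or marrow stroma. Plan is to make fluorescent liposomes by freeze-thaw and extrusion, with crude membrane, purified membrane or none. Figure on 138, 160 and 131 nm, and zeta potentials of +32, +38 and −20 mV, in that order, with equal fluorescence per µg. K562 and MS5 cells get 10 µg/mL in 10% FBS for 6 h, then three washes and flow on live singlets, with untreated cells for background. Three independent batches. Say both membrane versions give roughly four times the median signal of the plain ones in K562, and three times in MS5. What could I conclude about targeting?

Let's write down what adding membrane does besides supplying recognition molecules. It changes size a little, but 138 versus 131 nm is too small to explain a fourfold effect, and the 160 nm version behaves the same way. Brightness is matched. Charge, however, flips from −20 mV to +32 or +38 mV. Cationic liposomes stick to the negative surface of almost any cell, and this can easily raise uptake severalfold. Serum will coat them and mask some charge, but they will acquire a different protein coat from the anionic control and may aggregate, so we can't count on FBS to level things. Cell membranes are normally negative, so we should also check the buffers and ask where that positive charge comes from.

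Now let's compare the cells. Both gain substantially, and the apparent preference is only four divided by three, or about 1.3-fold. Human suspension cells and adherent mouse stroma could differ that much through endocytosis or settling of particles alone. Handling adds to this, because trypsinizing MS5 can strip bound liposomes that washed K562 cells retain. That wouldn't readily create the main increase, but it could create the small gap between lines.

We could therefore conclude that the membrane formulations give more cell-associated fluorescence in both lines, but not that K562 components target either. The likeliest explanation is nonspecific binding driven by charge. Before booking, let's add membrane-free liposomes adjusted to about +35 mV with cationic lipid, plus liposomes carrying unrelated membrane at similar charge and size. We should check size and zeta potential in serum medium and give both lines the same harvesting treatment. Targeting would mean that K562 membrane beats those matched controls, and selectivity would mean that it does so more in one cell type.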